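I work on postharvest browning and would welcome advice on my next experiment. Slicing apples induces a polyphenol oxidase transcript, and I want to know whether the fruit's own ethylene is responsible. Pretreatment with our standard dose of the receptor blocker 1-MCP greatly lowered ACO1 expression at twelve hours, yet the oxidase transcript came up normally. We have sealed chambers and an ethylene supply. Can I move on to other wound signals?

Calling the oxidase ethylene-independent now could mislabel a gene that simply needs very little ethylene. Signaling that survives your treatment might saturate it while ACO1 plummets.

Using intact fruit producing little ethylene, map both transcripts at twelve hours over ethylene concentrations reaching down to no response. Then increase 1-MCP, avoiding injury, until the oxidase stays near baseline under ethylene that fully induces it and covers plausible concentrations inside cut tissue. Repeat the slicing with that treatment, keeping the ethylene controls. Without demonstrated blockade of the oxidase response itself, ethylene remains a candidate.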